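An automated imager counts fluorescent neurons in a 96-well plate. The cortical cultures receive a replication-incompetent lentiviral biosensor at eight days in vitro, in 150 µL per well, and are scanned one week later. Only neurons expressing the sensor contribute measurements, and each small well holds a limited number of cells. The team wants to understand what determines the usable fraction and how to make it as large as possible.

To be counted, a neuron must be reached by vector, express the sensor and survive. As a simple model, let m be the infectious particles added per cell and a be the fraction that gain access. If successful arrivals are independent, the labelled fraction is 1 − exp(−am).

Adding vector alone sets m but does nothing for a. Maturing neurons build a hyaluronan-rich matrix whose pores can be too small for the particles, which appears to lower a. Cutting the hyaluronan should therefore recruit additional neurons from the same amount of vector.

Survival sets the ceiling. Hyaluronidase at 10–30 U/mL improves labelling with no evident added death, whereas a few hundred units per millilitre destroys most of a culture. This leads to a target of 30 U/mL, present while the vector is entering.

1. A stock supplying one-third of the volume must contain 3 × 30 = 90 U/mL. Prepare it fresh in complete medium from bovine testicular enzyme. For 10 mL, the milligrams required are 900 divided by the lot's U/mg.
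2. Leave each well with 100 µL of conditioned medium, less the volume of vector.
3. Dispense 50 µL of warm stock and then the vector. Rock gently, without preincubating or rinsing.
4. Allow at least 48 hours of contact, then exchange one-third of the medium twice weekly.
5. Scan at seven days, dividing sensor-positive, NeuN-positive cells by all NeuN-positive cells so that glia do not distort the fraction.
6. Assess death in spare wells at three and seven days with propidium iodide and Hoechst.

The model is only illustrative, experimental support is thin, and older cultures gain less. Columns at 0, 10 and 30 U/mL will show the actual benefit and any change in neurites or sensor readings. Choose a dose that leaves those unchanged, use it across all groups, and forgo digestion if perineuronal nets must stay intact.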